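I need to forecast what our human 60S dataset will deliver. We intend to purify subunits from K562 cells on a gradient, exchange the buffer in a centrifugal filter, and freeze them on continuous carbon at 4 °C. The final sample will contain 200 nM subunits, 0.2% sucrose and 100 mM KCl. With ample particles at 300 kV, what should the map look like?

The particles go from a medium rich in one solute to almost none of it. If that solute protects them at surfaces, its loss should hurt unevenly, sparing buried structure. A global quality score could then look excellent for a damaged object.

For free 60S at this sucrose level, I'd predict a core that may approach 2 Å, with patchy peripheral rRNA and some particles huddled together. Interface damage is a plausible reason, and carbon doesn't reliably prevent the disorder. We would be tempted to call the gaps flexibility.

I'll recommend another batch, kept in 12% sucrose through concentration to 2 µM and diluted tenfold to 1.2% before plunging. Its periphery should be better ordered, though still imperfect. We should assign no biological meaning to absent rRNA until we've seen whether it reappears in that batch, using equal particle sets and the same 6 Å filter.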